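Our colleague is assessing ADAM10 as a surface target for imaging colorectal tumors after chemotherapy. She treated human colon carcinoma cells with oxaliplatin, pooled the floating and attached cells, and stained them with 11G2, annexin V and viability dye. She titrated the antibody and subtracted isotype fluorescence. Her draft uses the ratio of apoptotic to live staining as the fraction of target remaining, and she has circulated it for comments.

The ratio cannot yet be called target remaining. Clone 11G2 can barely recognize apoptotic T cells whose ADAM10 is actively shedding substrates. Exposed phosphatidylserine probably holds the binding site too close to the bilayer, which titration and isotypes cannot address. Whether carcinoma cells do the same needs testing.

The essential revision is a second readout. She should select an antibody against another extracellular region and confirm its specificity on knockout cells. Because that region might also become hidden, she should check it against surface biotinylation of equal numbers of sorted, intact live and apoptotic cells, followed by streptavidin capture and a denaturing blot for mature ADAM10.

She can then stain chilled, unfixed samples with each antibody in parallel, exclude dye-positive events, and compute R = (apoptotic signal − apoptotic background) / (live signal − live background). Comparable reductions would support target loss, whereas a much deeper reduction with 11G2 would support an obscured epitope. Without this work, the draft should claim only 11G2 accessibility and say that the amount remains unknown.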